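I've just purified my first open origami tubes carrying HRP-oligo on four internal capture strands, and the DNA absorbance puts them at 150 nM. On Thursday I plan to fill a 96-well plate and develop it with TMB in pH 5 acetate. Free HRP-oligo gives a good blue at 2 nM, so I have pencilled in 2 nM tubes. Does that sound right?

Measure the tubes against free conjugate before committing the plate. Try 0.2–80 nM beside your 2 nM reference in identical TMB mixture. From blank-corrected initial slopes, divide rate per mole of origami by rate per mole of conjugate to get r, then use 2 nM / r.

Absorbance includes unloaded tubes, and confinement may hinder catalysis. Activity can drop about fivefold with o-phenylenediamine and more with TMB. Conversely, well-loaded closed cages can gain almost tenfold with ABTS at pH 7.5. These mixed outcomes remain unexplained, so rely on your pilot.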